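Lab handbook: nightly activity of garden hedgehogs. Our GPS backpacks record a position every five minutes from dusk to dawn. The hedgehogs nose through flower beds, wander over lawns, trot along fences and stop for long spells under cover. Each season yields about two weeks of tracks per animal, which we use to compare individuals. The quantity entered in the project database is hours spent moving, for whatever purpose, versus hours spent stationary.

1. Check what the budget must distinguish. When a hidden Markov model divides tracks into search and travel, a single search state can leave wide, loose searching counted as travel, by different amounts in different animals. That calls for comparison with a model containing two search states. Here, searching and travelling both count as moving, so the boundary between them does not enter the result. Use the ordinary two states, stationary and moving.

2. Remove bad fixes and mark long gaps as unknown, because position errors can look like walking.

3. Fit one model to all animals, with gamma step lengths and wrapped Cauchy turning angles. Pooling gives the states the same meaning for every hedgehog.

4. Try about 25 plausible sets of starting values and keep the highest likelihood, since one run can settle on a poor solution.

5. Map the decoded states and confirm that stationary spells resemble the scatter from a tag left on the ground.

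6. Enter moving, stationary and unknown hours, so that missing data are not read as inactivity.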